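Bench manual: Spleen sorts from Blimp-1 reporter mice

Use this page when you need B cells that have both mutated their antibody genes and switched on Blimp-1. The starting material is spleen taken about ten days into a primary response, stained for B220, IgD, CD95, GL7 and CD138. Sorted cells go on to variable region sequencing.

1. Select B220-positive, IgD-low, CD95-positive events at every GL7 level. GL7 seems to fade during plasma cell differentiation, so requiring it loses mutated cells.
2. Display GL7 against the reporter, and take both dim and bright GL7-positive cells, since both are mutated.
3. Where GL7 is low or absent, take only reporter-bright cells. These carry mutations, whereas their dim neighbors are mostly germline.
4. Leave out conventional B220-intermediate, CD138-positive plasma cells, as few are mutated yet.
5. Spot-check accepted and rejected fractions by sequencing, because this pattern has had little testing.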